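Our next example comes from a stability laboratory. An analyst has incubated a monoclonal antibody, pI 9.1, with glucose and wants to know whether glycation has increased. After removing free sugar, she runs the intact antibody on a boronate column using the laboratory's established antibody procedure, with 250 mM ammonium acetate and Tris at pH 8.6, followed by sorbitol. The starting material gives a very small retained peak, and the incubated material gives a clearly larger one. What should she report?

She should report that apparent glycation has increased, and she can keep her buffer.

Some of you will have hesitated at the 250 mM ammonium acetate, so recall when that causes trouble. An intact acidic protein is strongly negative at the loading pH, and high salt or magnesium can make it adhere even when it carries no sugar. The proposed reason, still unproven, is that salt weakens its repulsion from the negative ligand. For such a protein, you would begin at 100 mM without magnesium and adjust against unstressed material.

Now look at this protein's pI. At 9.1, the antibody is close to neutral or slightly positive in her buffer, so there is no strong repulsion for salt to remove. Her starting material passes almost entirely through, as it should. Antibodies may actually benefit from salt and from shielding agents such as Tris.

She therefore proceeds normally. She subtracts the blank at 280 nm, divides the retained area by the sum of the retained and flow-through areas, and presents the values before and after incubation together.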